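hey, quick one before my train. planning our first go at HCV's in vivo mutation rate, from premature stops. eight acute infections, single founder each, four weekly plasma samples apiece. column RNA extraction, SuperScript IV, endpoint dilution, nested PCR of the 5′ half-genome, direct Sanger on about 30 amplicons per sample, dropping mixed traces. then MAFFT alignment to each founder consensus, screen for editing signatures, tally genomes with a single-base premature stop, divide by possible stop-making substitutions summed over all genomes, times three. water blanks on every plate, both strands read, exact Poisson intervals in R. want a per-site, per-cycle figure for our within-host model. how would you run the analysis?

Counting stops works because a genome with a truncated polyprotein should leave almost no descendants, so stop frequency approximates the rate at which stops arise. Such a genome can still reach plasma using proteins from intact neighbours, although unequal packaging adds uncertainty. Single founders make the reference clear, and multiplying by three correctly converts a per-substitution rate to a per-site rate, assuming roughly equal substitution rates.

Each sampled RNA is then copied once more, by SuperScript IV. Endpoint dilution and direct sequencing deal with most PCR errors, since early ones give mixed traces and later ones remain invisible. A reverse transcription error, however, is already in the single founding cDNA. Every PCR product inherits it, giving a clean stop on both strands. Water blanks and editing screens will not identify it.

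That is a reason to say the estimate may run high, but the tally also rests on an assumption you can examine. If intact neighbours can get a defective genome into plasma, is it safe to assume it leaves no descendants? The same help might sustain it through further rounds. One mutation could then appear in several amplicons, or in successive weeks, and tallying genomes would score each copy as new. That would raise the rate and violate the independence behind the Poisson interval.

Descendants would carry the same substitution at the same position in the same host. Independent mutations should almost never do that at your depth: at a few errors per 100,000 sites, 120 genomes yield about one new stop or fewer, spread over roughly 500 possibilities. Editing hotspots are the exception, so any sites your screen flags need their own analysis.

For the remaining sites, I would count mutation events. Pool each host's four samples and count each identical stop once, since removing duplicates week by week would miss persistent ones. Keep matches between hosts separate and retain all sequenced genomes in the opportunity total. Give the model three times events divided by that total, with an exact Poisson interval, and report the repeats and uncollapsed estimate alongside.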